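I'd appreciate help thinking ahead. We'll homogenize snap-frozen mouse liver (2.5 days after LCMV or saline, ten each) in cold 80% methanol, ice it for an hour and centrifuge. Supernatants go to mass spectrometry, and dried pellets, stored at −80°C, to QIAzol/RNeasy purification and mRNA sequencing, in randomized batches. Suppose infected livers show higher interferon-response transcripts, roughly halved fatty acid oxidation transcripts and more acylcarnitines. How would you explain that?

Before interpreting this, I want to know what an hour in methanol does to liver RNA. Cold 80% methanol precipitates RNA with the protein and strongly suppresses RNases, so mRNA should stay in the pellet. Drying and freezing preserve it, and QIAzol denatures the enzymes as the pellet dissolves. To create this pattern, losses would have to halve one functional group of transcripts specifically in infected samples while sparing interferon transcripts. With shared handling and randomized batches, that is implausible.

Could the solvent alter the acylcarnitines? They extract well into methanol, and ester hydrolysis is slow when cold and near neutral pH. Any small loss should be similar in both groups.

I also consider that infected mice eat less, and fasting raises liver acylcarnitines. That may contribute by delivering more fatty acids from adipose tissue. However, fasting normally induces PPARα and fatty acid oxidation genes, so it cannot alone explain their halving.

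I would explain the result as a real metabolic response to early infection. At 2.5 days, LCMV drives a strong type I interferon response, and interferon and accompanying cytokines repress the liver's oxidative lipid programme, probably in part through reduced PPARα activity. Fatty acids are then loaded onto carnitine faster than they are fully oxidized, so acylcarnitines accumulate, most likely the medium- and long-chain species. Reduced oxidation is the likeliest reading, though claiming a measured fall in flux would take tracing, and assigning it specifically to interferon would take receptor blockade or deletion.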